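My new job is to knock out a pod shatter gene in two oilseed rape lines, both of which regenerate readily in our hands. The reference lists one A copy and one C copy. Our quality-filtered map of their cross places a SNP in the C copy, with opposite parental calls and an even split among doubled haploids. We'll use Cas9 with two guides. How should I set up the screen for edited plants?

Regeneration is the usual headache, but these two lines already cooperate. I'm less comfortable with taking my count of targets from an assay built to tell variants apart. Such an assay assumes that its target exists. Remove the target while leaving a very similar copy elsewhere in the same genome, and it may return a different answer instead of none, probably by binding that copy. Since a missing segment is inherited like any allele, the ratio looks perfect too.

Rape sometimes replaces a stretch of C with a duplicate of A. I don't know that either line has done so here, but if one has, a C-specific screen would give empty lanes from every regenerant. I might credit Cas9 with large deletions while overlooking an extra A copy that still needs editing.

So that well-behaved SNP doesn't establish that both lines own a C copy, and I need to settle this in unedited material. I'll retrieve the markers dropped for missing data and sort everything by physical position. The sign would be a block failing in one parent and the same half of the doubled haploids, even with a few successful markers inside it.

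I'll also design primers that bind both homoeologues around distinguishing bases, and Sanger sequence each line's product. Both should give a band, so the answer lies in the trace: double peaks mean both copies, and A-only peaks suggest loss of C. For a suspect line, about tenfold long-read coverage should show whether A depth has doubled. Then I'll design screening primers for the copies each line really carries.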